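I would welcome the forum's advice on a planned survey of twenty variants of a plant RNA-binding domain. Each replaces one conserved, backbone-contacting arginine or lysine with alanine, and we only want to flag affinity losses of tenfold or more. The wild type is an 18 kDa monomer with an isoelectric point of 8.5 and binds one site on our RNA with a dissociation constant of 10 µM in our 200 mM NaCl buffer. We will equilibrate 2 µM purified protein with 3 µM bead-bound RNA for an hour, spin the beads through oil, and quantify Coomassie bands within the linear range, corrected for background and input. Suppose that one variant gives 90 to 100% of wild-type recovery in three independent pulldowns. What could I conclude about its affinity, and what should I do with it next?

The natural reading is that this variant binds about as well as wild type, but I want to see whether a tenfold loss could give the same band.

Saturation would be the usual way to hide one. With 2 µM protein, 3 µM RNA and a dissociation constant of 10 µM, the complex concentration x satisfies (2 − x)(3 − x)/x = 10, giving 0.41 µM. Only 0.41/2, or about a fifth, of the protein is bound. Setting the same expression equal to 100 gives 0.057 µM, so a tenfold weaker variant should return 0.057/0.41, or 14%, of wild-type recovery. The assay is well placed to see that.

At 90% recovery, the complex would be 0.9 × 0.41 = 0.37 µM, implying a dissociation constant of 1.63 × 2.63/0.37, or about 12 µM.

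Could something else fill in the missing signal? Bead sticking and trapped liquid are covered by the background correction, unequal loading by the input correction, and stain saturation by the linear range. Spinning through oil avoids washes, so recovery should reflect equilibrium occupancy even with fast dissociation. Nonspecific attraction to RNA seems a poor explanation for a mildly basic protein in 200 mM salt, especially when the mutation removes positive charge. A partly inactive preparation would lower recovery, and precipitated protein should appear in the background too. Noise is very unlikely to turn 14% into 90% three times independently.

Does it trouble me that the residue is conserved and touches the backbone? Not much. An individual salt bridge can contribute little net binding energy at this ionic strength, and conservation can reflect roles other than affinity. The result would not show that the residue is dispensable in the plant, but that is not what the survey asks.

I would conclude with high confidence that the variant has no tenfold loss, and that its affinity is probably within twofold of wild type under these conditions. I would record it as not flagged and move on to the other variants, with no further binding assay.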